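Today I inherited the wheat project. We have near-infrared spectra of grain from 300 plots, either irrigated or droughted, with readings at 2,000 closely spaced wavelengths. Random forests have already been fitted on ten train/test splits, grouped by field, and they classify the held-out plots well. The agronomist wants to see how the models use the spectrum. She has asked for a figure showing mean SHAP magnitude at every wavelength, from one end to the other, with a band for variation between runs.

Thousands of correlated inputs, ten splits and SHAP make me pause. That combination can go badly when each ranking is cut at its knee and the selections are intersected. A feature that slips once is gone, and further pruning can remove useful features while accuracy holds. Gini averaged across about 20 forests may give a more repeatable list. The evidence is divided, so I would have to test that by counting selections under both metrics with the splits held constant.

This figure, though, includes every wavelength. If one falls from twentieth to sixtieth place in a run, its mean moves and its band widens, but it stays on the page. Nothing is being thresholded, intersected or pruned. I can do exactly what she asked.

First, I will load each forest with its own test plots and verify that preprocessing was fitted only on the corresponding training plots.

Second, I will compute tree SHAP values for the predicted drought probability, using the same settings throughout and drawing background samples from each training set. For a few plots, I will confirm that the baseline plus the contributions reproduces the prediction.

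Third, I will average the absolute values over test plots at each wavelength. Taking magnitudes prevents positive and negative contributions from canceling. That gives me ten curves in the same units.

Fourth, I will plot their mean against wavelength and shade the range. Since the splits share plots, I will label the band as variation between runs and avoid calling it a confidence interval.

Finally, I will put the average spectrum underneath and give the held-out AUC in the caption. I will explain that neighboring wavelengths share credit, so broad regions are easier to interpret than single spikes. The figure will show what these models rely on, which answers her question.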